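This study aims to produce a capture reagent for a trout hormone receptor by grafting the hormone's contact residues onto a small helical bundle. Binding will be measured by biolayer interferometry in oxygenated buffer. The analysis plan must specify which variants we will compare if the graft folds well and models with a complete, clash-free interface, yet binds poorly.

We will compare several variants carrying one disulfide each, spread across the bundle with receptor contacts preserved. One pair will join the far ends of the motif-bearing helices, using only scaffold positions. In a designed three-helix bundle, such a pair can improve apparent affinity over tenfold and beat pairs beside the motif, even with a parent melting near 70°C. Our scaffold may behave differently, so no site will be presumed best or neutral. We will titrate every purified monomer alongside the parent and hormone, and advance the tightest binder after confirmation in solution.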